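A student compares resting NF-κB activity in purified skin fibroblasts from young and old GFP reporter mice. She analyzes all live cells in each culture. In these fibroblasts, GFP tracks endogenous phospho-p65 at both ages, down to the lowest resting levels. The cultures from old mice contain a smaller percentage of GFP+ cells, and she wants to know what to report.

**1. When can such a percentage fall although signaling rises?**

It can happen in aging blood stem cells, possibly because weak activity goes undetected and strongly activated cells differentiate out of the counted population.

**2. Does that concern apply to her cultures?**

It does not. Her reporter follows endogenous activity throughout the resting range at both ages, and she has no stem cell gate for activated cells to leave.

**3. How should she proceed?**

She should compare percentages as usual, with each donor mouse as one replicate. A reliable decrease supports lower resting activity in the old cultures.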